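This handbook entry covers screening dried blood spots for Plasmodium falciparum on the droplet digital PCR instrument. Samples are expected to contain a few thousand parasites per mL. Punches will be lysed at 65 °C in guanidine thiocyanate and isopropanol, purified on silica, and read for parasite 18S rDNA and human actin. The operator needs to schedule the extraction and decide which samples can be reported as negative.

1. Make the buffer with 3 M guanidine thiocyanate and 16.7% isopropanol by volume. Measure carefully, since 10% alcohol sharply cuts the parasite signal and barely affects actin.
2. **Stop lysis after one hour at 65 °C.** Overnight incubation makes scarce parasite DNA undetectable while improving actin, so false negatives look valid. The cause is unknown, but short lysis avoids the loss. The effect is known from qPCR on laboratory spots of one cultured strain. Expect it with droplets too, because they are made from the same extract.
3. Purify immediately, as the time at which loss begins is uncertain. If you cannot finish today, keep the punches dry.
4. Extract a low-density parasite-positive spot and a blank in every batch. The positive shows whether scarce parasite DNA came through, and the blank reveals contamination.
5. Report a negative only when the sample shows actin, the positive spot is detected and the blank is clean. If the positive fails, repeat the extraction however many actin droplets you count.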